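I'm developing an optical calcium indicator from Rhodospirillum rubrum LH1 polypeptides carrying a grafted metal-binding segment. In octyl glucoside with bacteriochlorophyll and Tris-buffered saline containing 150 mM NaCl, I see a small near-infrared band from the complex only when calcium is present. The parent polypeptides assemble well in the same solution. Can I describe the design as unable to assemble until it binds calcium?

First retest it without the saline. Fragile engineered LH1 can lose detectable calcium-free assembly at an ionic strength near 0.06 M, even where its parent assembles well, and yours exceeds 0.15 M. Aim near 0.02 M by using 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. Form B820, then chill portions to 4 °C with no addition, 5 mM CaCl₂, or 15 mM NaCl to match the added ionic strength. Any calcium-free complex rules out an absolute requirement. Evidence across constructs is sparse, so add salt back gradually to find your indicator's tolerance.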